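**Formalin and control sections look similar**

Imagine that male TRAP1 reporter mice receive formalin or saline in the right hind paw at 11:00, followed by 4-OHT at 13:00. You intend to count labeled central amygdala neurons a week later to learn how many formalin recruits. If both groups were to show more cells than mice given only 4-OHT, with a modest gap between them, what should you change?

**Explanation:** With a two-hour delay, paw saline itself raises labeling, possibly through handling, puncture or mild pain from the fluid. Timing 4-OHT to peak Fos thus risks tagging cells that respond to any injection, and a modest gap does not show that formalin has little effect.

**Fix:** Wait five hours, which leaves saline labeling near the unstimulated baseline and formalin labeling well above it. Existing labels are permanent, so use a fresh cohort. Inject paws at 11:00 and give 4-OHT to both the formalin and saline groups at 16:00.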